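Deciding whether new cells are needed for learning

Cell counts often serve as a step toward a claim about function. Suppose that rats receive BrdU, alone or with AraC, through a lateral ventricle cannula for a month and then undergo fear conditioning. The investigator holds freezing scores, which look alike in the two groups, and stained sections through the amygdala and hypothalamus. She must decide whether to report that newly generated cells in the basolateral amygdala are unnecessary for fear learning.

Such a claim requires evidence that those cells were depleted. Ventricular BrdU and AraC act chiefly on progenitors near the ventricles, and a month of infusion does not appear to overcome this. Equal freezing may simply mean that both groups kept their new amygdala cells. The existing sections are unlikely to settle the matter, because the label shared the inhibitor's route.

The claim should wait for three steps.

1. Infuse fresh animals with AraC or vehicle, and give all of them intraperitoneal BrdU daily throughout, conventionally at 50–200 mg/kg.
2. Count labeled cells in the basolateral amygdala and in a periventricular positive control.
3. Express each region's knockdown as 1 − (mean AraC count ÷ mean vehicle count).

Knockdown at both sites makes the behavior informative, within the degree of depletion achieved. Its absence at both calls for checking dose and delivery. Knockdown confined to the control leaves the hypothesis untested, and local infusion, separately validated, becomes the next option.

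Support for limited reach is qualitative, concerns lateral regions such as the medial amygdala, and supplies no distance cutoff. Each new target needs this check.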